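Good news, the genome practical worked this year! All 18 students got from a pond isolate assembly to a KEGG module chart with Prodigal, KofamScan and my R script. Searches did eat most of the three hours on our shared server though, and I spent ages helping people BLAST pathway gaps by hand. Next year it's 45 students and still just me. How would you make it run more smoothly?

I'd take the full searches out of class. Run Prodigal and KofamScan on every assembly beforehand, then have students search only a small set of profiles live, by giving KofamScan a .hal file listing the KOs for one or two pathways. They still learn the command, and can load the full results for your R script.

Put them in pairs, with one or two CPUs per job depending on the server, and test 23 simultaneous jobs the week before. Keep a folder of finished outputs for each stage so anyone stuck can rejoin. If running their own full search matters, have them submit it to a queue a few days earlier.

For the gaps, demonstrate one to the whole room, then give each pair one or two from a list you've already solved. A one-page checklist can take them through near-threshold hits, alternative enzymes, contig ends and finally BLAST. Keep KofamScan's detailed output, since it includes the below-threshold hits, and have your script print the best candidate, score and threshold for each missing step. To catch divergent homologs, have it mark an unannotated protein as "probable" when only one KO in the full results reaches half its threshold with an e-value of at most 1e-5. That should replace most of the hand searching, and a local Swiss-Prot database will spare you the NCBI queue for the rest.

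Have pairs check with their neighbours before calling you, and tell them that "unresolved, and here's what we checked" is an acceptable answer.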